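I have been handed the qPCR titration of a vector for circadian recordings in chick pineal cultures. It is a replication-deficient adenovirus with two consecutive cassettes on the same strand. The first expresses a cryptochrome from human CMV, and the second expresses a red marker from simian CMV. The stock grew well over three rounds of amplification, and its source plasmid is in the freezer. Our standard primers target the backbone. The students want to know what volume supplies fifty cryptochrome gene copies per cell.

Does every backbone still carry cryptochrome? I cannot assume so, because that gene sits between related promoters. At roughly 61% identity, human and simian CMV remain able to recombine, and three rounds of growth can leave very little of the intervening gene. The shortened virus would still amplify and glow red. This is not well documented across constructs, but until I check, intact genomes may be a small minority.

I will order cryptochrome primers and measure both targets in purified viral DNA and source plasmid. The viral cryptochrome/backbone ratio divided by the plasmid ratio gives the retained fraction, which is a ceiling on the intact share. The volume is then 50 × cell number ÷ (backbone concentration × retained fraction).

If retention is poor, I will have the vector remade with human CMV and EF1α, whose origins are unrelated, plus different polyadenylation signals, and assay it again. Mixing two single-cassette vectors would let us keep CMV for both genes, but only if the students can tolerate some cells receiving just one.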